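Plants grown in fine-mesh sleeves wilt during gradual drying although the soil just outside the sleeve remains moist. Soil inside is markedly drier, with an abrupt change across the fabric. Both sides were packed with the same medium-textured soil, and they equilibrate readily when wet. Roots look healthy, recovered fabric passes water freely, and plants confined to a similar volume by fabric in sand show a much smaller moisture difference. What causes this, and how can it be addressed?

The likeliest cause is a hydraulic break at the fabric. Drying loam can lose contact with mesh even when packed against both sides, probably by shrinking away and leaving a partial air gap. The mesh openings also empty at modest suction, roughly 10 kPa for 30 µm openings. The soil on either side still conducts through its finer pores, but the two bodies barely touch, so roots exhaust the inside while water remains outside. Testing wet fabric cannot reveal this. Sand shrinks little and releases most of its water before or around the suction at which the mesh drains, leaving little difference to see.

The other candidate is that dense roots simply extract water faster than the soil can deliver it, but that should produce a gradient extending into the outside soil, rather than an abrupt step.

To distinguish these, dry plant-free columns from one end, with and without fabric across the middle, and measure matric potential on both sides. Pack them to your pots' bulk density and weigh them twice daily. A larger potential difference with fabric at a similar rate of water loss confirms the break. Tensiometers serve to about −80 kPa, and beyond that you need solid matrix sensors. Also slice open a dry pot to look for a gap, though it may be too thin to see.

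I would first try working a paste of the soil's own fine fraction, or silt-grade silica flour, into both faces of the fabric, so that fine pores run through the openings. Pack moist soil firmly against it, using a single unwrinkled layer, then wet up and let it settle. Avoid clay-rich paste, which cracks. Use the largest opening that still excludes roots, and dry the pots more slowly. The soil may still pull away, so include the pasted fabric in your column test, over the full moisture range you need.

If the step persists, a hydrophilic membrane with submicron pores stays wet to much higher suction, although it also needs good soil contact and excludes hyphae. Otherwise, control watering by the moisture inside the sleeve, and treat the outside water as only partly available when comparing treatments. If some plants are mycorrhizal, hyphae may bridge the break and give them an advantage they would lack in undivided soil.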